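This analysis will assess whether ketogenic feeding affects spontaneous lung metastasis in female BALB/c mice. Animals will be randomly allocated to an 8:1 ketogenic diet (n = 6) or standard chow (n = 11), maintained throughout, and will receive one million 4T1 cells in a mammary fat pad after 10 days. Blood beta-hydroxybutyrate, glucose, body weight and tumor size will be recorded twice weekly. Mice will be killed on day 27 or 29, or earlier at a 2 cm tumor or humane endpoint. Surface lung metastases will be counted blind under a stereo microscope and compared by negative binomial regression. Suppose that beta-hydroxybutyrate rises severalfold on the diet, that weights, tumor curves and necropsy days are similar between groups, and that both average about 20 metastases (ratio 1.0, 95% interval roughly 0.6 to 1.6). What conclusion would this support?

The severalfold rise in beta-hydroxybutyrate will confirm that the diet produced ketosis, and similar weights will argue against substantial calorie restriction. Because lung seeding depends on primary tumor burden and time, a diet that altered tumor growth or brought necropsy forward could mask or mimic an effect on spread. With similar tumor curves and necropsy days, however, both groups will have had comparable opportunity to develop metastases, so the counts can be compared directly.

An average of about 20 nodules leaves room to detect either a fall or a rise, and random allocation and blind counting support taking the ratio of 1.0 at face value. The interval expresses the precision available from 6 and 11 mice: it argues against a halving or doubling, while remaining compatible with roughly 40% fewer to 60% more metastases.

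We will conclude that ketogenic feeding, despite inducing ketosis, had no detectable effect on spontaneous surface lung metastasis in this 4T1 model over four weeks, with a large effect unlikely and a modest one not excluded.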